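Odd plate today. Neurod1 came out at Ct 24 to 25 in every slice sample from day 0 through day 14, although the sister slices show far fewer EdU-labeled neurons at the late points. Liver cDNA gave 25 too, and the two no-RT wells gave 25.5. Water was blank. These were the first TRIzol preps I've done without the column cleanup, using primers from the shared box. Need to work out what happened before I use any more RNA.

This is almost certainly genomic DNA carried over from the TRIzol preps. The no-RT wells are within about a cycle of the samples, liver should be essentially negative, and the blank water argues against contaminated reagents. The Neurod1 coding sequence sits in a single exon, so the shared primers may well amplify DNA and cDNA equally. You can't use these Cts, but the RNA is probably recoverable.

The less likely cause is old Neurod1 amplicon or plasmid in an extraction or RT reagent that the water well never saw. Primer dimer is a distant third, given the clean water.

First check the melt curves and map the primers in Primer-BLAST, which costs no RNA. Then run one plate with the existing no-RT material, a few nanograms of genomic DNA, and a mock RT containing no RNA, using both Neurod1 and an intronic or genotyping pair. If the no-RT amplifies with both pairs, it's genomic. If only Neurod1 amplifies, especially in the mock RT, replace the reagents and use fresh primer dilutions.

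For the fix, test one expendable sample with about 1 unit of DNase I per microgram for 30 minutes at 37 °C. Inactivate it with removal resin or add EDTA before heating, since hot magnesium damages RNA, then requantify. You want the no-RT blank or at least five cycles later than the sample, preferably ten, with liver negative and day 0 clearly positive. If that fails, go back to columns with on-column DNase. Also order primers spanning the intron and leave more aqueous phase behind in future preps.

Even clean Neurod1 can stay flat in cultured postnatal hippocampal slices while neurogenesis falls, so don't take a flat repeat as failed DNase if the controls pass. Keep the EdU counts as your neurogenesis readout and spend the RNA on Dcx first, then Hes5 or Tbr2, checking each against the counts. Anything else you've run on these preps needs a no-RT check as well, especially reference genes with pseudogenes, such as Gapdh.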